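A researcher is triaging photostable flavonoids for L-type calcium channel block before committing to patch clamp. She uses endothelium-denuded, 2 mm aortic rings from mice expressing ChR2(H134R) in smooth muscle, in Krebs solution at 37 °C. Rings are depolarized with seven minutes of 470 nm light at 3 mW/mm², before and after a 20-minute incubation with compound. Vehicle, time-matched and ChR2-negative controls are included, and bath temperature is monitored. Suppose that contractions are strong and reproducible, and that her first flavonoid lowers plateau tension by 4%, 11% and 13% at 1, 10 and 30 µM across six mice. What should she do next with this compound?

The question is whether a 13% fall in tension means little L-type block. That follows only if the contraction depends on L-type channels and the compound reaches them intact.

Delivery is unlikely to be the difficulty. The flavonoid is photostable, and twenty minutes is reasonable for equilibration across a thin mouse aorta. Most flavonoids also absorb weakly at 470 nm, and any shading would exaggerate inhibition. Blue light can warm tissue and relax vessels directly, but temperature is monitored, contractions are strong, and illumination is identical before and after treatment. Neither effect is likely to conceal a good blocker.

The route of calcium entry is harder to dismiss. ChR2 is a nonselective cation channel that conducts calcium as well as sodium. Its calcium fraction is small, but here it operates for seven minutes in cells with little cytoplasm, while the accompanying sodium load opposes calcium extrusion through sodium-calcium exchange. Meanwhile, sustained depolarization partly inactivates L-type channels. Much of the plateau could therefore rest on calcium that bypasses her target. ChR2-negative rings establish that contraction needs the opsin, but none of her controls establishes that it needs L-type channels.

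The numbers fit that possibility. Tripling the concentration from 10 to 30 µM adds only two percentage points, suggesting saturation near 14%, with a half-maximal effect at a few micromolar. Weak partial inhibition could look like this, but so could nearly complete block of a channel supplying only a seventh of the tension. Those readings imply opposite decisions, and more mice under the same protocol cannot separate them.

She should keep the compound and repeat the three concentrations on denuded rings contracted with isosmotic 60 mM KCl, without blue light, running 1 µM nifedipine alongside to confirm L-type dependence. Substantial, concentration-dependent inhibition would earn it patch clamp, whereas another small effect where nifedipine works would justify dropping it. A false negative is unproven, but it is likely enough that rejection now would be unsafe.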